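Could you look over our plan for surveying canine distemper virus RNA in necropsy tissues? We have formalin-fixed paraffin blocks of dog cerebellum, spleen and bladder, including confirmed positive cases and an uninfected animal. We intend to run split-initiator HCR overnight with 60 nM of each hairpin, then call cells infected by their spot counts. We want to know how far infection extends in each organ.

Tune the hairpins before the survey. In paraffin tissue, your overnight conditions can generate nonspecific spots, which would make infection seem to reach further than it does. A tenth of that concentration detects viral RNA specifically in quenched human paraffin sections of lung and placenta, making it the first thing to try in your dogs.

For each organ, amplify adjacent sections of a positive block overnight at 6 and 60 nM of each hairpin, both with and without probes. Add a section without hairpins to see autofluorescence, and probed sections from the uninfected dog to see off-target signal. Quench and image everything alike.

Then let the slides direct you. If spots appear even without hairpins, you have autofluorescence, and one option is to drop cells that are bright in a channel with no dye. If dilution costs you real spots and the 60 nM controls are clean, stay at 60 nM. If both concentrations disappoint, test 20 nM or a briefer incubation at 60 nM. If viral spots persist at 6 nM while control spots decline or stay rare, run the survey at 6 nM.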